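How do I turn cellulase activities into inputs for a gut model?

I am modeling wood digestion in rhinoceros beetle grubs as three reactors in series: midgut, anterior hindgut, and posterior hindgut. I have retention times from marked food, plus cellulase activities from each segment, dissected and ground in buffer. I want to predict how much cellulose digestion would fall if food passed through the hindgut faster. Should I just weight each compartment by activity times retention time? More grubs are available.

Best answer: That weighting is a rough starting point, but first replace your activities with values from the contents alone. Your model assumes that every enzyme in a reactor can contact wood. Ground segments also include enzymes from the midgut lining, which the peritrophic membrane keeps apart from the particles. This can inflate the midgut input severalfold while changing the hindgut input little, making faster hindgut passage look less costly than it is. No common scaling factor removes an error that differs between reactors.

To get suitable inputs, weigh new grubs and put each of the three segments in a separate dish of chilled buffer matched to its luminal pH. Use about 100 µL, or more if a large segment needs it. Open the segment and any peritrophic membrane along their length, then wash out the food without scraping. Put all fluid and wood in one tube and the tissue in a second before bead beating.

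Centrifuge for 10 minutes at 20,000 × g and 4°C, keeping the supernatant. Rinse the pellet with protease inhibitor solution, give it 10 minutes on ice in mild lysis detergent, and clarify it. Skipping this extraction could cost you about half the anterior hindgut's luminal activity. Measure both extracts at the compartment's pH with matched blanks, preferably on microcrystalline cellulose, since carboxymethylcellulose mostly reports endoglucanase.

For each extract, calculate A = (µmol reducing sugar/min) × (extract volume/assayed volume)/(total grub mass). Add the two luminal values to get each reactor's input. Sum the hindgut reactors within replicates for regional comparisons, and tabulate tissue values outside the model.

Confirm that tissue and contents together roughly match intact segments from other grubs. Don't borrow a correction factor, because data are sparse and midgut cellulase is mainly luminal in at least one termite. Finally, activity times retention time is only an index, so check predictions against cellulose eaten and excreted.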